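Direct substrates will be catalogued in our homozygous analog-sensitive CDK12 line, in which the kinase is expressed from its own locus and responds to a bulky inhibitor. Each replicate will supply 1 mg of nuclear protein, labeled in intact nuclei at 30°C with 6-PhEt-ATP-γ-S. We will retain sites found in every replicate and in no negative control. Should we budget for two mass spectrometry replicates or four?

Review: Either budget assumes that a system which responds to blockade will also produce a measurable yield. An essential enzyme can nevertheless add very little label, possibly through low abundance, possibly because its sites are occupied. Repetition does not strengthen a weak reaction.

Here, many true CDK12 sites could lie near or below detection, and demanding their presence in four runs would only shorten the catalogue.

Inhibitor sensitivity does not qualify this knock-in for mapping, so spend first on expressing extra tagged CDK12-AS in it. Verify higher expression by immunoblot and cyclin K binding by immunoprecipitation. Recovery may rise severalfold, although that expectation rests on one cell line. Once a thiophosphate ester blot shows a clear specific gain over the knock-in alone, fund at least two replicates with their controls.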